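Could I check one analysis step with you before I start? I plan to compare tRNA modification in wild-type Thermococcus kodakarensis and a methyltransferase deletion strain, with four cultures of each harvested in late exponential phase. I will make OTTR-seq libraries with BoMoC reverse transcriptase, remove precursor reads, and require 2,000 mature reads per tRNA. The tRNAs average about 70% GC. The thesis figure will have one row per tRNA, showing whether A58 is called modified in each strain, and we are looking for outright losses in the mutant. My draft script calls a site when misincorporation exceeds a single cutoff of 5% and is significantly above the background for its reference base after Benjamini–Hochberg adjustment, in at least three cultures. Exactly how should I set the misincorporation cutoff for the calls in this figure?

I start by asking whether 5% sits safely between an unmodified A58 and a methylated one. The expected modification, m1A, disrupts base pairing, and BoMoC generally reads through it with substantial misincorporation. At minimum coverage, the cutoff represents 0.05 × 2,000 = 100 mismatches, with a standard error of √(0.05 × 0.95/2,000) ≈ 0.005, or half a percentage point. Sampling noise is therefore small.

Could an unmodified site pass and hide a loss? High GC content and strong structure might raise errors, but ordinary errors should remain well below 5%, and the script already tests against the background for A and requires three cultures. Neighbouring position 57 can also be modified in archaea, but its substitutions should map mainly to that position.

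Could a modified site fail and imitate a loss? Undermodified precursors have been removed, growth phase is matched, and the read minimum excludes poorly covered tRNAs. Sequence context changes how often m1A is misread, which tempts me towards a separate cutoff for each tRNA. Yet each row compares the same sequence in both strains, and without unmodified standards I would have little basis for choosing those cutoffs. Tuning them on the mutant would assume the loss being tested.

What remains is a weak site slipping from, say, 6% to 4%, which a binary figure would display as an outright loss. Moving the cutoff would only move that boundary. A true loss should fall to background, and the existing data will show whether it does.

I would keep the single 5% cutoff with your significance and replication rules, checking only that each apparent loss drops to about background in the mutant. I am fairly confident that real losses will be obvious and insensitive to the exact cutoff.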